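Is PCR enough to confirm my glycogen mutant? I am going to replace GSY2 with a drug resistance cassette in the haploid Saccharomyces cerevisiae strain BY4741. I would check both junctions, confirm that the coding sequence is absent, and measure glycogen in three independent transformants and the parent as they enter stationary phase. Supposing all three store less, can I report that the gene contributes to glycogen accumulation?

Yes, that is a sound way to confirm these strains.

The case in which PCR leaves a serious gap is a two-copy deletion in a heterozygous diploid. There, all the recovered clones can have lost heterozygosity over most of the chromosome carrying the gene, while still giving perfect deletion bands. They then differ from the parent at many sites besides the target, so even their agreement does not tie the phenotype to the deletion. Those strains need to be sequenced with their parent.

Your strain is haploid. With one copy of each chromosome, it has no heterozygosity to lose, and a search for that change would tell you nothing.

Haploids can still acquire suppressors or extra chromosomes, so keep your three transformants separate and pay attention if one behaves differently. Include parental DNA as the positive control for the coding-sequence reaction. Then go ahead with the glycogen assay, and report a consistent reduction as evidence that the gene contributes to accumulation under your conditions.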